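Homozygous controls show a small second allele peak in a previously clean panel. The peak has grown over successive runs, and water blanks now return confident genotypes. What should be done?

Treat this as PCR product carryover, and pause testing and reporting. Confident genotypes in water mean amplifiable template, and growth across runs suggests accumulating amplicon. A reagent contaminated with genomic DNA is the next possibility.

Discard opened water, buffers, working primers and control dilutions. Clean benches, racks and pipettes with fresh 10% household bleach, leave it for 10 to 15 minutes, then rinse with water. Ethanol will not destroy DNA. Keep setup in a separate room with its own coats, pipettes and filter tips, and never bring anything back from the post-PCR area. Spin plates before unsealing them.

Next, run at least 16 blanks and fresh homozygous controls using new reagents. If they are clean, test any expensive old stocks one at a time. If not, set up in another lab to separate room from reagents, and compare manual with robotic dispensing. Signal in nearly every blank suggests a reagent, while patches suggest aerosols, seals or dispenser carryover.

Resume after two clean runs, using single-use aliquots and blanks scattered across each plate. Retest samples run since the extra peak first appeared, starting with heterozygotes and weak DNAs.

If it persists, move the PCR primers outside the old amplicons. Using dUTP with uracil DNA glycosylase helps prevent recurrence where the chemistry allows, but will not remove existing contamination.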